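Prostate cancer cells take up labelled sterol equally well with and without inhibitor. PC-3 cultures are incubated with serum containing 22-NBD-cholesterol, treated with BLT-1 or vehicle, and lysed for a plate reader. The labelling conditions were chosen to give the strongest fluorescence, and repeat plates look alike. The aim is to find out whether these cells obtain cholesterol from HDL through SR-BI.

Suspect the tracer first. The NBD probe barely associates with lipoproteins, so a strong signal may say little about HDL delivery. It can also conceal SR-BI activity in micelle-fed Caco-2 cells, where BLT-1 leaves it at about vehicle level yet suppresses 21-methylpyrenyl-cholesterol uptake by over 60%. Running more plates will not correct this.

1. Change to the pyrene probe or radiolabelled cholesterol. This is the most important step.
2. Compare delivery in serum, recombinant albumin and carrier-free medium. If albumin reproduces the effect of serum, suspect nonspecific entry. Do not select for brightness, because even pyrene enters nonspecifically without a carrier and then gives more signal than in serum.
3. Wash the cells in buffer containing 2 mM taurocholate and lyse them in 0.5% SDS. Quantify against standards prepared in lysate, with excitation/emission at 330/400 nm for pyrene or 470/530 nm for NBD.
4. Run a small BLT-1 test with both probes, including separately pyrene-labelled HDL and LDL. Expect delivery from HDL to roughly halve while delivery from LDL is spared.
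5. Interpret the probes together. Reduced pyrene with steady NBD supports specific inhibition. When both decline, see whether the effect survives removal of SR-BI before calling it nonspecific. When neither declines, confirm that the inhibitor works and the receptor is expressed.
6. Validate NBD if you want a passive comparator. Examine its response to carriers, ezetimibe and knockdown of SR-BI or NPC1L1. Ezetimibe at about 50–100 µM can reduce its uptake in Caco-2 cells, and SR-BI deletion can do so in mouse macrophages, although these effects may be off-target or indirect.
7. Calculate independent replicates per group as approximately 16 × variance/difference², taking both values from the tracer that responds.

These expectations rest on few cell lines, and results are mixed across laboratories. Confirm them with your own cells and lipoprotein preparations before scaling up.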